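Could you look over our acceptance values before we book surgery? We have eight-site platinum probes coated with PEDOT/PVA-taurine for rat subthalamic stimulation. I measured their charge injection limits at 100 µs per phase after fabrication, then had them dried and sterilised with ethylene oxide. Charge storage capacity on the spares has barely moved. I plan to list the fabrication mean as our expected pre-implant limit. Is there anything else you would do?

Remeasure the injection limit on fully rehydrated, sterilised spares, and list that instead. Drying and ethylene oxide probably lowered it, which storage capacity can conceal. The evidence is limited, so only your probes can tell you how much.

In buffered saline, repeat your 100 µs balanced biphasic pulses, raising the current until the cathodic end voltage, less access voltage, is −0.6 V against Ag/AgCl. Calculate current × phase width / geometric area. Average within probes, build your acceptance range from those averages, and verify polarisation again once implanted.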